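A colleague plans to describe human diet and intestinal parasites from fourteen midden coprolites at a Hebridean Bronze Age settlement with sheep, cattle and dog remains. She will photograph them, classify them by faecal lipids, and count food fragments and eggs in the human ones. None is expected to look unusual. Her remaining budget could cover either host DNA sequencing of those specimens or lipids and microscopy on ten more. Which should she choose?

Coprolites that lipids identify as human can yield abundant dog DNA at British settlements of this period, sometimes with very little human DNA. She should therefore choose sequencing. Ten extra specimens would enlarge the dataset while leaving it unclear whose food and parasites it describes, and an ordinary appearance does not settle that.

The revised plan should include shotgun sequencing of each candidate's interior, its adjoining midden sediment and a blank. About 2–4 million reads is a sensible first pass. She should tabulate dog and human reads and assess ancient damage separately for each species.

A specimen with damaged human reads and few dog reads can go forward. Dog reads that are undamaged or matched by the blank suggest contamination, while a similar abundance in the midden leaves the source unresolved. Poor host recovery means reporting a lipid-only attribution.

A large excess of damaged dog reads over human reads and controls favours a canine producer without ruling out dog meat in a human meal. She should present both results for any such specimen, label it possibly canine and drop it from the human counts.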